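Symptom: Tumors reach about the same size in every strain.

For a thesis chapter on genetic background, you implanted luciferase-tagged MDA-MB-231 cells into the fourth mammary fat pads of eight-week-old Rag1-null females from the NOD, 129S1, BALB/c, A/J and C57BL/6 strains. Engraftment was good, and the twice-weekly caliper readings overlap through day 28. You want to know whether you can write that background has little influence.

Likely cause: The implantation site may be concealing a difference. This line can grow comparably across strains in the fat pad while forming its largest subcutaneous tumors in NOD and its smallest in C57BL/6. Support from mammary tissue is a possible but untested explanation. Adding more fat pad animals would sharpen your estimate for that site alone.

Remedy: Repeat with both sites together. Do not simply move everything to the flank, where the effect of a stromal gene such as integrin α11 can go unseen despite showing in the fat pad.

1. Run a small pilot at each location to establish timing and the variance needed to size groups.
2. Randomly split each strain between flank and fourth fat pad. If cages are scarce, cut back to NOD, BALB/c and C57BL/6 while retaining both sites.
3. Give females of equal age the same cell preparation, starting at 2.5 million cells in 100 µL of PBS. Avoid Matrigel unless tumors need it to take, since it might also blur host differences.
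4. Track length × width²/2 for four weeks. Compare sites at about three weeks, as necrosis and ulceration interfere above approximately 500 mm³.
5. Analyze log volume with strain, site, time and all interactions as fixed effects and mouse as a random effect. Test strain by site directly, and give each site's strain ratios with confidence intervals. Nest histology images within their tumors.
6. Confirm that NOD outgrows C57BL/6 in the flank. Otherwise, you have not shown that your assay can detect host effects.

Reporting: For now, write that no strain difference was detected in fat pad tumor size at your dose through day 28. Masking is not guaranteed. Its support comes from one line, with site entangled with sex and surgery, so let your repeat decide.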